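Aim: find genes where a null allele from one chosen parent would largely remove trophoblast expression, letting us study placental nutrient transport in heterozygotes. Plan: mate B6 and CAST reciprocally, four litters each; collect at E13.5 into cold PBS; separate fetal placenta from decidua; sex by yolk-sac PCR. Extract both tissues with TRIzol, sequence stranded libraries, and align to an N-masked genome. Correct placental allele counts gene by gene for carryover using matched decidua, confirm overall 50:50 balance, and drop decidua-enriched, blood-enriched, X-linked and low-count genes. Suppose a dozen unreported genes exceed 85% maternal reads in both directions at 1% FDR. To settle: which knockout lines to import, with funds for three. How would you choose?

A maternal read could come from the embryo's maternally inherited chromosome or from the mother's own cells, and only the first makes a useful knockout candidate. Reciprocal crosses and N-masking deal well with strain effects and mapping bias. Maternal cells, however, look maternal in both directions, and a strict FDR cannot reject a consistent artefact.

Does the correction remove them? It works if the maternal material left in the placenta resembles the decidua that was peeled away. But the adherent boundary layer, maternal vessel cells and immune cells lodged among trophoblast may express genes that are scarce in both bulk decidua and blood. Those transcripts would be undercorrected and pass both filters. Overall 50:50 balance would barely move, because they concern so few genes.

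For a biallelic gene to reach 85% maternal reads, roughly 70% of its transcripts must come from maternal cells. That is implausible for a strong trophoblast gene, but easy for one that trophoblast hardly expresses, and this screen selects exactly such exceptions. Since mouse placental imprinting is well explored, a dozen new genes, all maternal, increases my suspicion.

Even true fetal expression need not be in trophoblast, since the dissected placenta also contains fetal endothelium and mesenchyme.

I think there is a substantial risk that many of these hits are maternal RNA, so I would make two checks before importing anything. First, transfer reciprocal hybrid embryos into a third strain and assay the candidates at variants that distinguish the recipient. True imprinting will still favour the egg donor's allele, whereas carryover will bear the recipient's. Second, confirm allele-specific expression of the survivors in sorted trophoblast nuclei, which retain the syncytial contribution that whole-cell sorting loses. I would then import up to three lines, favouring near-complete paternal silencing, strong labyrinth expression and a plausible transport role, and keep the money if none passes.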